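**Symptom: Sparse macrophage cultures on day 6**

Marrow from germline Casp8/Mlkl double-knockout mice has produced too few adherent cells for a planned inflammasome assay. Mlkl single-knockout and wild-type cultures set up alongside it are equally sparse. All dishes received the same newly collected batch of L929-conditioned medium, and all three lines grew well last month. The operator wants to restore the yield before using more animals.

Wild-type cells are equally affected, which points to the medium. Selection against caspase-8 loss is a concern when necroptosis is intact, especially in flox/null LysM-Cre marrow, where one excision may kill progenitors and leave escapers. That calls for flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF, with deletion checked because results vary across labs.

Here, MLKL loss blocks necroptosis, and a germline knockout has no escapers. Keep the mice. Titrate the new L929 batch on wild-type marrow against a proven M-CSF source, and replace it if weak.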